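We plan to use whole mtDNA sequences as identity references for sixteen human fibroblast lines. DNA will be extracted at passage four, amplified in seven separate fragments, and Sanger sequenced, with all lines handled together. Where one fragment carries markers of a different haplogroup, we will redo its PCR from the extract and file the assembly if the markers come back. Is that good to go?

Not quite, because your check examines one party to a disagreement and then certifies both. Whenever components can be exchanged independently, showing that one is authentic leaves the others' origins open. It may even be the authenticity of that one which makes it stand out.

Most often your repeat will reveal a stray fragment. But if the other six came from another line, the markers will come back and you will file a mostly foreign reference. Later, a perfectly good culture could fail authentication against it.

The odd fragment may be the only correct one, so test both sides. From the original extract, amplify all of it, including overlaps, and at least one majority fragment with sites that tell the haplogroups apart. Old PCR products would preserve a swap. Classify each new read independently. If only the odd fragment changes, replace it whole. If the majority changes, resequence the genome and check the other lines for a reciprocal swap.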